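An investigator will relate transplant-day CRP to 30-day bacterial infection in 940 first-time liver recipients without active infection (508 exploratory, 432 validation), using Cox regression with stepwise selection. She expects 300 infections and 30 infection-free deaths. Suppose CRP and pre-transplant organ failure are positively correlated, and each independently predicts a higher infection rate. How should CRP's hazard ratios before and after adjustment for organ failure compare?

It helps to start with what CRP measures, which is the liver's response to inflammatory signals, chiefly IL-6. In your recipients without active infection, those signals can come from tissue injury, translocated bacterial products and the systemic inflammation accompanying organ failure. A high CRP therefore partly identifies patients whose organ failure already raises their infection rate, and the crude hazard ratio carries some of that effect. If CRP had no information of its own, you would still see a crude ratio above 1, but it would fall to about 1 after adequate adjustment.

A failing liver can also hide the signal by making less CRP. To reverse the confounding, though, that would have to make CRP lower in patients with organ failure, and you have specified a positive correlation. Deaths could also hide infections by removing the sickest patients first. However, 30 deaths are about 3% of your cohort, against 300 infections, and censoring them appropriately estimates the cause-specific hazard you are asking about.

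There is also a mathematical pull in the other direction. Hazard ratios are non-collapsible, so adding a strong predictor can move CRP's ratio away from 1 even without confounding. With about a third of patients becoming infected, that effect should be modest, and it would be likely to win only if the correlation with organ failure were very weak.

You should expect the unadjusted hazard ratio to be larger, with the adjusted ratio closer to 1 but still above it, because CRP predicts infection independently. How far it falls depends on the strength of the correlation and of organ failure's effect. Fit both models on the same patients with the same CRP scale, including organ failure explicitly so that stepwise selection does not change other covariates between them. The same pattern should appear in your validation cohort.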